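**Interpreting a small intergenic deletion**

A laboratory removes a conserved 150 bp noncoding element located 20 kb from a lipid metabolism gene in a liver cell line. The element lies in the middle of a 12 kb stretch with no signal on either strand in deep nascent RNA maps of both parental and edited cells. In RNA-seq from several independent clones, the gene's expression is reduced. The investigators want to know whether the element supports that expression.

A deletion can mislead when it removes the end of a transcript whose promoter survives. Polymerase then continues into new territory and may alter a neighbor's measured expression. This requires transcription to reach the deleted segment from one side or the other.

Here, neither strand is transcribed around the element, before or after editing. No transcript has lost its termination signal, and there is no extension to trace. The ordinary analysis is appropriate.

Count reads per gene, normalize for library size, and compare edited clones with control clones that went through the same handling. Use a count-based model such as DESeq2, treating independent clones as the replicates. Report the fold change with its uncertainty and adjusted P value. Confirm the intended edit in each clone, and check that no single clone drives the difference.

A consistent reduction supports the conclusion that this DNA element contributes to the gene's expression in these cells, as an enhancer would. Its role in other cell types remains a separate question.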